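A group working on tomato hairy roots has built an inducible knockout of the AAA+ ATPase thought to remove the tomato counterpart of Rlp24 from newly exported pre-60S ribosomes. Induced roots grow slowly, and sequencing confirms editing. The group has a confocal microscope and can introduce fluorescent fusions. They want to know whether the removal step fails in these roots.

Start with what a cytosolic pixel records. After background subtraction, its intensity is proportional to F + B, where F is free tagged protein and B is tagged protein bound to particles. The change after induction is therefore proportional to ΔF + ΔB.

Blocked release makes ΔB positive, but the total rises only if that gain exceeds any loss of F. A bright starting cytosol may hold plenty of free protein to lose. Arabidopsis RPL24C-YFP, the tagged Rlp24 equivalent, starts strongly cytosolic and dims there when release fails, contrary to the yeast and human pattern. The cause is unknown.

Since F cannot fall below zero, a nearly dark cytosol leaves little room to conceal a gain. You therefore need a normally nucleolar factor whose own release depends on the blocked step. Yeast Nog1 and Bud20 qualify because they leave after Rlp24. This leads to the following procedure.

1. Put YFP on the N terminus of the tomato counterpart of NOG1-1, the preferred Arabidopsis reporter. BUD20-YFP is a less well supported alternative.
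2. Examine uninduced roots, and reject any fusion whose cytosol rivals its nucleolus.
3. Check shuttling with 10 µg/mL leptomycin B, which should hold the fusion in the nucleus.
4. Image induced and control meristems with identical settings, starting around day three. If possible, recognize knockout cells by loss of a second tag on the ATPase.
5. Score a rise in mean cytosolic intensity minus background, judged against variation among control roots. Treat (cytosol − background)/(nucleus − background) as supplementary, since nuclear loss also raises it.
6. Other maturation defects could trap this reporter, so analyze cytosolic 60S sucrose gradient fractions by mass spectrometry. After normalization to total signal, the Rlp24, Nog1 and Bud20 counterparts should all exceed control levels.

Plant imaging evidence is thin and the release order is inferred from yeast, so establish the baseline and timing in tomato yourself.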